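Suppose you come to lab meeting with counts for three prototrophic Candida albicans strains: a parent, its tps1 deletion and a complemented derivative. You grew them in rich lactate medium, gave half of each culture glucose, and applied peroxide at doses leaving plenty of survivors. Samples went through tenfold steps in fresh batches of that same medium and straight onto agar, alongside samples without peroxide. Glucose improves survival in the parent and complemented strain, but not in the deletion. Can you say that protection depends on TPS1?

Whenever you see colony counts from a trehalose mutant, ask what was in the dilution tubes. PBS can kill these cells, seemingly because of the drop in osmotic strength. Your survival estimate is then multiplied by an unknown quantity, the recovery of stressed cells over the recovery of unstressed cells. That can be enough to turn a conclusion upside down.

What was in your tubes? It was the medium the cells grew in. They met no appreciable osmotic drop on their way down the series. Indeed, fresh medium is the reference against which we would judge a suspect buffer. Repeating the work in a stabilizer would address a shock these cells never received.

So read the plates as you normally would. Correct for the dilution factor, express each peroxide count relative to its own control, and take the ratio of survival with glucose to survival without. Show the variation among independent cultures. Protection disappears with the gene and returns when you restore it, so yes, it depends on TPS1 in this assay.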